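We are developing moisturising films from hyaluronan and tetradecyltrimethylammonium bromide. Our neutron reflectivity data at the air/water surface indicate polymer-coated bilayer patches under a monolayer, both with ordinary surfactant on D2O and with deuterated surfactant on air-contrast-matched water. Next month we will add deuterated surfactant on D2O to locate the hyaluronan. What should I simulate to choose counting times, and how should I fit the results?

Plan for a film that may show no patches. Isotopic substitution can change the coverage of such structures, so simulating only your present model could have you counting for a feature that never appears. Whether hyaluronan behaves this way is not established.

Start with the monolayer and its bound hyaluronan, omitting both the bilayer and its underlying polymer. Then sweep every contrast from zero to beyond your fitted coverage. Calculate layer scattering length densities as volume-weighted sums, allowing for hyaluronan's exchangeable protons. Count long enough to distinguish the cases, remembering that deuterated patches on D2O show up mainly through their coating.

When fitting, link the chains, headgroups, bound polymer and extended-layer thicknesses, with chains and headgroups equimolar. Let the bilayer and underlying-polymer fractions vary by contrast down to zero, and retain that freedom only if it clearly outperforms linking everything. Try this before reshaping the bound layer.

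Should you obtain zero, say that no extended structures were resolved, and follow up with repeat films and ellipsometry on each composition.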